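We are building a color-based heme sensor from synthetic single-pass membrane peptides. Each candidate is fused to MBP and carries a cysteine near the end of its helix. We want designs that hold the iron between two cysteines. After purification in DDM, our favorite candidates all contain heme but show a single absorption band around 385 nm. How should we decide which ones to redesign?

A Soret spectrum arises from whatever surrounds the iron after extraction, so it reflects the detergent as well as your design. A micelle can cost the iron one thiolate while leaving heme attached. Separation of partner helices is a possible explanation, though unproven. Ranking in DDM alone could therefore eliminate a working candidate.

Before redesigning anything, extract half of each membrane sample with 1% Triton X-100 and keep 0.1% in all later buffers. Make it fresh, since peroxides distort heme spectra. Take the other half through 2% DDM, followed by 0.2%. Read both against their respective elution buffers.

Keep candidates that show bands near both 370 and 450 nm in either detergent. Purify their cysteine mutants beside them in that detergent and look for loss of the split shape. Because free hemin can mimic your present band, check coelution by gel filtration, then verify thiolates by electron paramagnetic resonance.

Support for preferring Triton is limited. Record both outcomes, and retest promising designs in the material the sensor will actually use.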